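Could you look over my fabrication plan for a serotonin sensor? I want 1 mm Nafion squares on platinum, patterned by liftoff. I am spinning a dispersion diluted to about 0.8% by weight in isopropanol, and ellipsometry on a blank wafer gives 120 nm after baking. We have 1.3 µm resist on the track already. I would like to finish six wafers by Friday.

Your dispersion is only about 0.3% solids by volume, so that 120 nm represents roughly 40 µm of liquid. It would cover 1.3 µm walls until drying was nearly over, favouring one sheet that could drag your squares away.

Start with 15–20 µm resist instead. Deep wells divide the coating while it is still mobile. Before committing six wafers, process one test piece, confirm that the baked resist strips, and check the squares for thickness and damage. That check matters because this recommendation comes from one laboratory's practice, without a published comparison.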